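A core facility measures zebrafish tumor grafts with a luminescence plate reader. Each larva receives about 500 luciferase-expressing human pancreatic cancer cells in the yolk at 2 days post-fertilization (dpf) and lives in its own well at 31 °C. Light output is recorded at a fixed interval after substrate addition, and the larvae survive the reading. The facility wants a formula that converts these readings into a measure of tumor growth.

Let background-subtracted light be B = cN, where N counts living tumor cells. Verify that c is constant using known injected numbers. With division rate g and loss rate d,

dN/dt = (g − d)N, so ln[B(T)/B(0)] = ∫₀ᵀ (g − d) dt.

First, both rates depend on location. Their difference in yolk may be positive, zero, or negative even when it is positive elsewhere. Therefore, pilot yolk against the perivitelline space with identical cells and temperature.

Second, an endpoint gives only the integral, in which late loss cancels early gain. Mouse B16 melanoma can approximately double over three days, then fall abruptly at 5 to 6 dpf. Dexamethasone blocks this fall, suggesting that host immunity raises d. Therefore, read daily, note larval age, and test any fall with tolerated dexamethasone against vehicle.

Third, if g − d turns from positive to negative on day p,

B(T)/B(0) = [B(p)/B(0)] × [B(T)/B(p)].

Report these factors separately as net growth and persistence, fixing p from the pilot. Curves are inconsistent across labs, so check whether yours turns at all. If it does not, report B(T)/B(0).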